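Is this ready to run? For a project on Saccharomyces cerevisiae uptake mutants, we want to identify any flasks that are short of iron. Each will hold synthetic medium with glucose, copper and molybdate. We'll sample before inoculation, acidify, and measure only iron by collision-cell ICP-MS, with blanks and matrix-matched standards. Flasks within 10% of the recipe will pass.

Best answer: Argon oxide interference is the standard worry with iron, and your collision cell is there to suppress it.

Taking normal iron to mean no shortage does resemble a known trap. Living yeast may stabilize its essential metals, so an uptake mutant can contain ordinary amounts of iron and betray itself through high molybdenum instead. That is why screens of cell pellets should select on raised Mo along with low iron or copper.

Such masking needs cells that adjust what they take up and retain. You are sampling before inoculation, so nothing in the flask can compensate. Medium made with too little iron will simply read low, and its molybdenum reflects only what was weighed in.

Run it as written, measuring iron alone, and remake any medium outside your limit.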